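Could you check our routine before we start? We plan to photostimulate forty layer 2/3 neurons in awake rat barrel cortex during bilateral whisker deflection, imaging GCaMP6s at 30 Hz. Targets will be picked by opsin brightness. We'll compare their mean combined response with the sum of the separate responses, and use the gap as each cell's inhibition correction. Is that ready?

Not quite, because one number will represent members that may behave differently. Unaffected members dilute an effect, which then passes for mild and widespread. In Fabry mouse kidney, enzyme treatment lowers some forms of a stored lipid and barely touches others, so the total describes neither.

Picking by brightness will mix whisker preferences, so you risk correcting some cells needlessly and others too little.

In mice, well-driven, contralateral-preferring neurons roughly match the linear sum and need no discount. Untuned and ipsilateral-preferring neurons bear the shortfall, about 0.1 ΔF/F. For rats that's only a suspicion. Classify cells on separate trials, interleave light, whisker, combined and blank trials, and plot shortfall against whisker responsiveness. If it approaches zero in the best-driven cells, leave them uncorrected.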